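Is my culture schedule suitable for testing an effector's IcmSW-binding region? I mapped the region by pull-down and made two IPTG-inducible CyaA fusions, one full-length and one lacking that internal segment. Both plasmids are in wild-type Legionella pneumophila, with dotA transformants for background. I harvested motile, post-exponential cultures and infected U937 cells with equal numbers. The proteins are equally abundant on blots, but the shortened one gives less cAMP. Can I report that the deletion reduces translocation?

Rejecting this result because of culture age would discard a valid comparison. Late harvests mislead when the bacteria lack IcmS, because those cells degrade DotL on entering stationary phase and export even adaptor-independent effectors poorly. Such experiments need early induction and a late exponential harvest. Both of your fusions are in wild-type bacteria, so IcmS is present and DotL remains stable.

Keep your schedule. Subtract the dotA background, divide the shortened fusion's cAMP by the full-length value, and report reduced translocation if the difference holds across independent cultures.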